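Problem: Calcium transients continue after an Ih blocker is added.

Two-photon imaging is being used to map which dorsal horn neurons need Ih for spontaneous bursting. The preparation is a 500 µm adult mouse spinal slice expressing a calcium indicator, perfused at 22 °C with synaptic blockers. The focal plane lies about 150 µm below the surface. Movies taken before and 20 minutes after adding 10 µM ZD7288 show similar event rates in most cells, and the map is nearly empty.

A map drawn now could label dependent neurons as resistant simply because their Ih has not yet been blocked. Whether activity is read by microscope or electrode, 10 µM ZD7288 can need 70–90 minutes to act almost fully in thick, cool spinal tissue. Cells may keep bursting in the meantime, so two similar movies settle nothing.

Repeat the experiment with 90 minutes of continuous drug, keeping the synaptic blockers present. Image during minutes 85–90 and compare each cell's event rate with its rate just before ZD7288. Give vehicle slices the same duration and illumination to reveal bleaching or rundown.

That duration comes from limited data, so confirm it electrically if you can. Patch a few neurons in the imaging plane without changing temperature or flow. Deliver 1.5-second voltage steps from −60 to −130 mV throughout the application, and subtract instantaneous from steady-state current to obtain Ih. Schedule the final movie for when 1 − I(t)/I(baseline) stops rising and is near one. Interpret silenced cells cautiously, since lengthy exposure can affect other channels too.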